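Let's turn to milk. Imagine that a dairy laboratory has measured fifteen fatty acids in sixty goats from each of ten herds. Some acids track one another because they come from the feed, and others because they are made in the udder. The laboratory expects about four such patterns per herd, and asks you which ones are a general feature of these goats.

Fit all ten herds in one model, make some components identical across herds, and ask what that restriction costs.

Begin by standardizing each acid within its herd. Then approximate each herd's data as scores times loadings, keeping the scores uncorrelated and of unit variance. Of the four loading columns, let s belong to the individual herd and the remainder be common. Alternate between estimating scores and loadings until the fit settles. Do this for s from zero to four, and write down the explained variance, R(s).

Now find where extra freedom stops paying, by maximizing [R(s)−R(s−1)]/[R(s+1)−R(s)]. If that happens at one, three components appear shared. Look at the plot as well, because the ratio cannot choose either end, and remember that merely similar components can pass as common.

Why not just compare ten PCAs? Because each one chases its own herd's noise, and rotation may leave general and local patterns tangled. Perfectly shared components often miss the conventional .95 congruence, even under the most favorable rotation. You could see .89 and announce a biological difference that isn't there.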